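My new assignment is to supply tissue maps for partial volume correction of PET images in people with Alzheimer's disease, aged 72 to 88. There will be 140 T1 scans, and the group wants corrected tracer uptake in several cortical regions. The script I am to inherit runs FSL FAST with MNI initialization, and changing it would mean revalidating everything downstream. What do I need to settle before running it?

In healthy adults up to about 70, MNI initialization gives worse whole-brain agreement with manual labels than no priors. Age-matched averages of prior-free segmentations, kept active, do best overall. My participants are older, have a disease and need regional measures. If the same ranking holds for them, this script will feed avoidable error into the PET correction.

I would simply drop the seeding if that were cheap. Given the revalidation, I'll first pick about ten scans covering ages 72 to 88 and segment each three ways: with the current script, with no priors, and with published age-matched prior-free averages kept on through `-P`. Then I'll carry all three through to regional uptake.

Should the versions differ enough to matter, I'll need manual labels. For each tissue I'll calculate automatic minus manual volume, and Dice overlap, 2|A∩B|/(|A|+|B|), with A the automatic mask and B the manual one.

My rule is to keep the script if the differences are negligible beside the uptake effect we're studying, and otherwise to adopt the version closest to the tracings.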